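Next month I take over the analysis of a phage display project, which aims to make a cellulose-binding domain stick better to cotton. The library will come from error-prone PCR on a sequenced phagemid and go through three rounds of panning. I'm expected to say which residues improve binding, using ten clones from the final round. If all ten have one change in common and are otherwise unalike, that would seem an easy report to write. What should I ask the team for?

Above all, I need an aliquot of the library that goes into the first panning. Error-prone libraries selected in yeast can carry one mutation in most clones from the start, so that it shows up in every winner while doing very little. I don't know whether our phage library will behave that way, but it is cheap to find out. The phagemid sequence won't answer the question, and neither will the variety among the ten winners.

I'll have about four clones picked blindly from that aliquot and sequenced. If I see the common change there, I'll put it down as likely background and start with the changes that distinguish the winners. If I don't, it stays in the running.

Then I need single mutants, including one for the common change, made in a parent whose sequence we have confirmed. Any unshared change that fails gets a second try on top of the common one. My report will name the changes that improve cotton binding over the corresponding parent.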